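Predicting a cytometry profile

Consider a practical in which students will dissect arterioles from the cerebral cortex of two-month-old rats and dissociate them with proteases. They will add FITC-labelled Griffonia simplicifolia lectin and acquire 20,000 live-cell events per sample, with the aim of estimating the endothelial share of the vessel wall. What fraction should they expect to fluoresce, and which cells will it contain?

A little over half the live cells may fluoresce, but that figure should not be entered as endothelium. When rat cortical arterioles are dissociated with Liberase TM and trypsin and stained in buffer containing EDTA, the lectin binds vascular smooth muscle. The CD31-positive endothelium falls in the unstained fraction, contrary to what experience with mouse brain would suggest.

Not all laboratories obtain the same pattern, and the size of a peak cannot establish its identity. The class should therefore label one portion with both lectin and anti-CD31, adding anti-CD11b in a third colour to remove microglia and macrophages from the analysis. Single-stain controls and a live singlet gate are required.

A lectin-positive cluster lacking CD31 is probably smooth muscle, and is recorded as presumptive until smooth muscle actin staining confirms it. Extensive overlap shows instead that the lectin binds endothelium in this preparation. A complete absence of lectin signal calls for a positive control of reagent and buffer.

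To obtain the endothelial share, divide the live CD31-positive, CD11b-negative singlets by all live singlets.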